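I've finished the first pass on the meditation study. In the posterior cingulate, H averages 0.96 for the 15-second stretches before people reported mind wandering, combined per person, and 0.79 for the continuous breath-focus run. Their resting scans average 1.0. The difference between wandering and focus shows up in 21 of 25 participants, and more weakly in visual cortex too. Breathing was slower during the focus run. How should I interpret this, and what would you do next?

I wouldn't interpret this as mind wandering yet. You're comparing stitched fragments with a continuous run, and stitching short pieces of task BOLD tends to raise H towards resting values. That alone could give you 0.96 consistently across people, though meditation may behave differently from trial-based tasks. Slower breathing is the next suspect, and the visual cortex effect fits either explanation.

- First, cut the focus and rest runs into matching 15-second pieces, combine them identically and fit the same small scales. If focus rises towards 0.96, the processing explains the gap.
- Then regress out respiratory volume and heart rate, if recorded, and see whether posterior cingulate still differs more than visual cortex.
- For wandering itself, compare pre-report windows with equal numbers of focused windows from the same run, region by region. Stitched H can index short-scale structure, though not long-range memory, given a few hundred points per condition. Otherwise use mean signal or lag-one autocorrelation.

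Focus versus rest (0.79 versus 1.0) is your more promising result, provided it survives matching run lengths and correcting for breathing.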